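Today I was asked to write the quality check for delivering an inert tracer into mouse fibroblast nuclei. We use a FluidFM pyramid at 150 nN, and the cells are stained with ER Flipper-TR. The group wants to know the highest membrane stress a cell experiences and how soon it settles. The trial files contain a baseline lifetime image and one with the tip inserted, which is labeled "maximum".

I can't trust that label without an image after the tip leaves. Withdrawing a pyramid can push ER and envelope lifetimes above their inserted values, probably by stressing the cell again. These files may stop before the peak.

That expectation comes from limited work in human cells, so I need a fibroblast pilot. I'll image baseline, the entire hold, immediately after retraction and five minutes later, with constant hold time and retraction speed. For the envelope, ER and entry site, I'll take the first retracted lifetime minus the last inserted lifetime. I'll believe a positive difference only if it exceeds the change in untouched cells and in cells where the tip stays in equally long. Even then, it shows altered lipid packing, with tension the likely explanation.

Since we care about settling, I'll also request a sharpened cylinder of comparable stiffness, with a 1 µm opening and 50° bevel. I expect no exit rise and less ER loading, but more tension at the entry site, so my check must report that region too.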